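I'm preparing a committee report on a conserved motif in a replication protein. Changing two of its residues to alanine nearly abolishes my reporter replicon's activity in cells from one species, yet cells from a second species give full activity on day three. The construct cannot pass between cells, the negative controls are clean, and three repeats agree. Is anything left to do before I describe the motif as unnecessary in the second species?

Yes, sequence the replicon RNA from that second species. Wildtype revertants can dominate by day three within the cells where they arose, and your repeats could agree because the same selection happens each time.

Take RNA on days one, two and three, remove DNA, and amplify the motif by RT-PCR. Read the raw traces beside those of your starting transcript. If wildtype bases gain ground, the motif matters in both species, and that full activity cannot be credited to your mutant. Then rerun with a freshly verified clone to check for contamination.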